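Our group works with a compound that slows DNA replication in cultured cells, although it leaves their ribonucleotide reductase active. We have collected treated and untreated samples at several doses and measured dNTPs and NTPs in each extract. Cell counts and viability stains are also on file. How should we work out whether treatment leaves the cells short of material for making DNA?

An extract captures whatever cells have made but not yet spent or lost. With synthesis continuing and replication slowed, anticipate a surplus, although which dNTPs gain varies.

Two things can disguise that surplus as scarcity. Dying cells leak nucleotides, lowering raw amounts, and expanding NTP pools shrink dNTP/NTP ratios. Plot summed NTPs against intact cell number. If all samples share one proportional relationship, compare dNTP/ΣNTP between groups. If they don't, compare dNTPs per intact cell. Suspect limited supply when several fall markedly. Accumulation is not reported everywhere, so test for it at your mildest effective dose.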